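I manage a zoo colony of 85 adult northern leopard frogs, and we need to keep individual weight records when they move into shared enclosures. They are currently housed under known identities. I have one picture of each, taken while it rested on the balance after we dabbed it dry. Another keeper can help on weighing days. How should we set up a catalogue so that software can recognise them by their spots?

Retake the portraits with each frog briefly submerged in a plain dish of shallow, clean, amphibian-safe water. Ask the other keeper to grasp its ankles gently and guide the legs back into one repeatable, slightly bent position. Shoot from overhead without flash.

On the balance, tucked legs conceal spots, and even dry, shaded skin casts shadows that confuse matching. Immersion largely removes those shadows and the sheen, while holding keeps the spots consistently visible.

Evidence from agile frogs may not transfer, so confirm that repeat portraits match correctly before mixing your animals.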